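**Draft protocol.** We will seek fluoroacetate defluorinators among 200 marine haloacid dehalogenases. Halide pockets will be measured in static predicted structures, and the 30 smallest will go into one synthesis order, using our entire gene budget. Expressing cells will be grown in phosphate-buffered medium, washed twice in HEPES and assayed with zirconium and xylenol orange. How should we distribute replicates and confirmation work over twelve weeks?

**Comments.** Phosphate carryover would disturb detection, but the two washes address it.

The timetable commits everything to one local indicator before any result can challenge it. If the trait also depends on other regions, good candidates disappear at the outset, and replicating the survivors cannot restore them.

In this family, pocket compactness in molecular dynamics fails to identify defluorinators, as does clade membership. Specificity partly resides outside the active site, including the C-terminus. Static pocket measurements probably share the weakness, so you risk precise results on a poor selection. Schedule two rounds around a full-length classifier, which has better but still preliminary support.

1. In week one, collect assayed homologs and check whether static pocket size separates positives from negatives.
2. Train a random forest on their complete aligned sequences, validating on held-out clusters.
3. Order twelve diverse high scorers and three lower scorers, or choose for diversity if prediction is poor.
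4. Assay three independent cultures each, with chloroacetate alongside.
5. Confirm hits by ion chromatography with purified protein, and retrain by week six before ordering the remaining fifteen.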